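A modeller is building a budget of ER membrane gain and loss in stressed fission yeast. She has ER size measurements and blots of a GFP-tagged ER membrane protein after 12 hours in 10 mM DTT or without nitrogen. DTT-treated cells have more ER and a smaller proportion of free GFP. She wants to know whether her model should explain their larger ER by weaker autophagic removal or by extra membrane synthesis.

Measure ER capture and delivery by microscopy before assigning DTT a smaller removal term.

The reason follows from how the band forms. ER is enclosed, carried to the vacuole and finally digested. Roughly,

cleaved fraction = delivered fraction × cleavage efficiency.

The model needs removal, which is complete before digestion begins. DTT can lower cleavage efficiency by inhibiting vacuolar proteolysis, so even greater removal can yield less free GFP. Another cleavage reporter, a loading control or an autophagy-null strain cannot separate the two factors. We must therefore observe the earlier stages.

1. Prepare untreated, 10 mM DTT and nitrogen-free cultures, and sample them together at 12 hours.
2. Trap captured cargo using *fsc1Δ*, which impairs autophagosome fusion with the vacuole. Fix with 1% glutaraldehyde and 4% potassium permanganate, then section for electron microscopy.
3. Enclosed membrane gives an autophagosome a double-ring profile. Divide the number of these by the cells examined, covering more than 50 cells per condition with a fixed selection rule.
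4. Delete *yep1* in that background and tally ordinary autophagosomes too. Its selectivity is disputed, so vanishing double rings indicate specificity only where ordinary autophagosomes survive the same treatment.
5. Since uncut GFP still fluoresces, image fusion-competent cells with Cpy1-mCherry. Subtract background, divide vacuolar by whole-cell GFP, and deduct the untreated ratio. This estimate lacks validation and varies with vacuolar pH.
6. Order the treatments by capture and delivery. Use blots with an autophagy-null control only to establish autophagy-dependent processing.

If DTT matches or exceeds starvation, weaker removal is unsupported and synthesis deserves a direct test. If it falls below, reduced removal remains a candidate.

Enter the result as an ordering, because the rings are accumulated structures of presumed ER and give no rate. Support for reversed rankings is slender, their mechanism is unproven, and no established multiplier repairs the blots. Repeat the microscopy for each dose and time modelled.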